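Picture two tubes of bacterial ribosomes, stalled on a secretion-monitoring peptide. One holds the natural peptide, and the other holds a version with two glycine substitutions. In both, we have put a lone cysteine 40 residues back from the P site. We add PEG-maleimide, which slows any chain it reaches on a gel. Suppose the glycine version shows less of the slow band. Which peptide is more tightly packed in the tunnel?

Many of you will pick the glycine version, reasoning that it has pulled its cysteine inside. But think about the distance. A 100 ångström tunnel holds about 28 extended residues, or about 34 if ten are helical. Residue 40 is probably outside in both tubes. Out there, labelling stops well short of completion, at a height peculiar to each construct, and a stretched chain can have the lower height. You may have just picked the looser peptide.

So we walk the cysteine inward: 45, 40, 35, 30, 25, 20. At each stop, under identical conditions, we measure the share of chains that shift. We make sure that the curve flattens at both ends, then set each peptide's own outer level to one. Where does it fall through a half?

If that happens between 30 and 35, the ribosome is sheltering more chain than if it happens between 20 and 25, so that peptide is more compact. Those landmarks rest on a single peptide, so run compact and extended standards in your own system.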